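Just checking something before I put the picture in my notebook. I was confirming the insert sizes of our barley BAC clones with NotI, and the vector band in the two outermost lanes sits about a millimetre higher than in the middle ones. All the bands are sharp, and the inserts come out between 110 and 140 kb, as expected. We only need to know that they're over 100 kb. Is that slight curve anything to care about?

No, that's nothing to worry about. A millimetre of lag in the outermost lanes is a common edge effect, usually from slight differences in field or temperature across the gel. It would shift your size estimates by a few kb at most, and with sharp bands and inserts of 110 to 140 kb, your clones pass. Put the picture in your notebook with a note such as "slight edge curvature, all inserts over 100 kb". There's no need to rerun it.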